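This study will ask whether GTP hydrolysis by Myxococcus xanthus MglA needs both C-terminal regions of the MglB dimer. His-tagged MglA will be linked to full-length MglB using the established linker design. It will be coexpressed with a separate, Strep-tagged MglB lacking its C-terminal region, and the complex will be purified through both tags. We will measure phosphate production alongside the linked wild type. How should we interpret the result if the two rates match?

Basis for interpretation. Matching rates will be taken to show that the unlinked subunit's C-terminal region is dispensable for hydrolysis.

That inference fails when a preparation no longer consists of the complex that was designed. In linked MglA–MglB, this happens when the region is removed from the subunit fused to MglA. Part of the material then rearranges into free full-length MglB dimers and larger assemblies, and any measured rate belongs to a mixture.

Our deletion is on the other subunit. The fused MglB retains its MglA-binding helix, and this construct remains a single species of the expected mass. Its activity can therefore be assigned to a complex with one C-terminal region, and the ordinary comparison applies.

Procedure.

1. Purify mutant and linked wild type in parallel by Ni-NTA and StrepTrap, with the usual checks of purity and size. Make independent preparations of each.
2. Assay both at the same complex concentration, GTP concentration and temperature, in the same buffer. Include a blank without protein, MglA alone, and MglA with unlinked MglB.
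3. Convert the signal to phosphate using a standard curve, and fit the initial linear part of each time course.
4. Subtract the blank slope and divide by the concentration of MglA, which is one per linked complex, to obtain turnover.
5. Divide mutant turnover by linked wild-type turnover, and calculate a confidence interval across preparations. Using the linked reference keeps any effect of the linker common to both samples.
6. Compare that interval with an equivalence margin chosen before data collection.

Decision. The claim will concern hydrolysis and the copy of the region that was removed. If the interval lies within the margin, we will report that the linked complex hydrolyses GTP normally without the C-terminal region of its unlinked MglB subunit.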